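Calibrated filaments are supposed to find the force at which a rat pulls away from touch. I read that the chin of a feeding rat often needs more force than the paw series supplies. Stop at the last paw filament, and a sensitive chin is recorded as unresponsive. What I take from this is that a range established on one target can end before another's response begins.

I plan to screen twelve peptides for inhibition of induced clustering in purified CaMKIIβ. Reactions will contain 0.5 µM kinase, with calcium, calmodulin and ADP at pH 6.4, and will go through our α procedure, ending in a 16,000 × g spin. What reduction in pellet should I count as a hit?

I am importing a force too, and if it falls short, even my uninhibited response will sit at the floor. The α spin is my paw series, and β is the chin. With almost no pellet to lose, I would discard good inhibitors whatever cut-off I chose.

That spin misses most β clusters, probably because they are smaller or more loosely packed. I will pre-clear at 100,000 × g for 45 minutes and run the assay at 100,000 × g for 30 minutes, both at 4 °C. Then I can set the hit threshold from the gap and scatter between induced and non-induced controls.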